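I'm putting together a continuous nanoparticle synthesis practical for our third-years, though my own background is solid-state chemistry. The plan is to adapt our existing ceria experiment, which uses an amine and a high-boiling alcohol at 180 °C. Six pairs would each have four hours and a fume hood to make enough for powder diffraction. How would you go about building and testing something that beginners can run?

I would give each pair a two-channel pump feeding precursor and water through an unheated tee into PFA coils, draining into a secured, vented bottle. Precursor alone tends to clog. Let the water boil without back pressure, since steam probably sweeps the droplets through.

1. Confirm in batch that the feed stays dissolved cold and gives crystalline ceria. Try 0.05 M dried cerium acetate in 7:3 benzyl alcohol and oleylamine by volume. Other recipes need testing, and must tolerate water without mixing with it.
2. Start with 1 mm bore tubing, 3 m each at 120 °C, 180 °C and room temperature. Pump precursor at 2 mL/min and water at 1.5.
3. Aim for 200 mg. Twenty minutes of collection gives about 340 mg theoretically.
4. Run three full trials, watching for deposits. Fit pressure relief, a splash shield and a temperature cutout.
5. Have a novice rehearse it, allowing an hour for washing.

Keep spare coils ready, and run diffraction after overnight drying.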